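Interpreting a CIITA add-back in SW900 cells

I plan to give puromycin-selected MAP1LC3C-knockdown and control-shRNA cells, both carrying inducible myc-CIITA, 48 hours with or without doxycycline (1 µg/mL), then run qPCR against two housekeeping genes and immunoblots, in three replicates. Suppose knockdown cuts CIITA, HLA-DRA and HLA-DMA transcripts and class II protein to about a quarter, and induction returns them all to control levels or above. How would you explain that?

CIITA is the limiting coactivator for both HLA-DRA and HLA-DMA, so a fall in all three transcripts already points to a problem at or above CIITA. If the knockdown instead acted mainly by destroying class II protein or disabling the promoter machinery that CIITA needs, supplying CIITA would be unlikely to restore everything.

Because both lines carry the transgene, doxycycline could in principle be doing the rescuing itself. At 1 µg/mL it can affect mitochondrial translation and growth, but it would have to raise class II transcripts and protein about fourfold. That is implausible beside the direct effect of inducing their master regulator, especially if the myc blot confirms induction. Cells lacking the transgene would provide a formal check.

Overexpression could also mask a second, smaller defect, and your CIITA primers may count transgene RNA. The recovery of CIITA therefore mainly confirms induction, while HLA-DRA, HLA-DMA and class II protein provide the evidence of rescue. If the two induced lines reach similar class II levels at similar myc-CIITA levels, a substantial downstream defect is unlikely.

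I would explain the result as MAP1LC3C knockdown lowering CIITA expression, which in turn lowers class II transcription and protein. The inducible promoter bypasses that defect, showing that the downstream machinery still works and that supplying CIITA is sufficient to restore expression. How LC3C supports CIITA transcript levels, whether through transcription or RNA stability, remains open.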